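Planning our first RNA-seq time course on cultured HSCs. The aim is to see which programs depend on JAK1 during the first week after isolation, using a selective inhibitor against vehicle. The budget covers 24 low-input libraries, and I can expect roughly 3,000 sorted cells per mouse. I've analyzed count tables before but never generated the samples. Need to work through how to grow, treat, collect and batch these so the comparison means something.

I'd run four biological replicates, each split between inhibitor and vehicle and collected on days 1, 3 and 7.

1. Pilot the dose, choosing one that blocks interferon-induced pSTAT1 but spares TPO-induced pSTAT5, which depends on JAK2.
2. Pool two mice per replicate, giving six fibronectin-coated wells of about 1,000 cells.
3. Grow in F12/PVA medium with ITS-X, 10 ng/ml SCF and 100 ng/ml TPO. Avoid albumin-containing media such as SFEM, where differentiating cells release inflammatory cytokines that may obscure programs driven by basal interferon. Refresh drug and matched DMSO (0.1% or less) every two days.
4. Sort 300 live EPCR+ LSK cells per sample into lysis buffer and freeze, so differentiation doesn't dominate the comparison. Check yields in the pilot.
5. Prepare all libraries together, sequence to 20 million reads each, and model pool, time, treatment and the time-by-treatment interaction.

Day 1 best reflects direct JAK1 targets. Report the results as specific to this medium.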